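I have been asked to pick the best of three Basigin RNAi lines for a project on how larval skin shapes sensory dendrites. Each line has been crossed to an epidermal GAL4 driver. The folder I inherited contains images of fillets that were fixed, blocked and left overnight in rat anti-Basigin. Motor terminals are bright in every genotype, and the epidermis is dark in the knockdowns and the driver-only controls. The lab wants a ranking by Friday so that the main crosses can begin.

I cannot rank loss of signal when the control has none to lose. These animals were fixed before they met the antibody, and that order can leave epidermal Basigin undetectable. The bright terminals tempt me to trust the stain, but they label well even when it fails in the epidermis. Epitope masking might explain this, though the cause is unknown. I need new preparations in which the primary binds living tissue.

1. I will dissect all genotypes in one session and cover the unfixed fillets with rat anti-Basigin for 15 minutes at room temperature. I will begin at 1:100 in saline, leaving out detergent so the membranes stay intact.
2. I will rinse in PBS three times, allowing 3 minutes per rinse.
3. The fillets will go straight into 4% paraformaldehyde for 18 minutes, shaking gently at room temperature.
4. I will wash, permeabilize and block with 0.3% Tween-20, treating that concentration as a first guess. This antibody is said to need Tween instead of Triton X-100, but a detergent swap would not rescue the old protocol.
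5. I will add anti-Coracle to outline the cells and anti-HRP to show dendrites.
6. I will finish with secondaries, washes and mounting, all without Triton.

Fixed-first and no-primary fillets will run alongside, with one set of microscope settings for everything. Before looking at any knockdown, I need to see Basigin at cell borders in the driver-only epidermis, and I will adjust the dilution on that signal. A GFP protein trap will help me check that the antibody has not created the pattern by clustering its target.

Then I can compare borders away from dendrites, where neuronal protein will not confuse things. Loss with RNAi would also support the antibody's specificity. My ranking will be provisional, since the method has only qualitative support and detects only accessible surface protein.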